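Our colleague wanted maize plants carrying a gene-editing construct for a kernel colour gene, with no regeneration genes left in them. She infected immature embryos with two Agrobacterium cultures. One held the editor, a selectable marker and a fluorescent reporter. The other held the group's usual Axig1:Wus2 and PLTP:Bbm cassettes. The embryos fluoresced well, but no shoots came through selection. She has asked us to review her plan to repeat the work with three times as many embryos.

She should change the Wus2 promoter before scaling up. Her fluorescence shows only delivery. The weak Axig1 promoter suffices when the cell making WUS protein is the one that regenerates, but her plants must come from neighbouring cells that received only the editor. Stimulating those takes much more protein, so extra embryos may still give nothing. She should use a vector with the strong PLTP promoter driving both Wus2 and Bbm. This cause is likely rather than proven, and she can check it by running both vectors on one small batch.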